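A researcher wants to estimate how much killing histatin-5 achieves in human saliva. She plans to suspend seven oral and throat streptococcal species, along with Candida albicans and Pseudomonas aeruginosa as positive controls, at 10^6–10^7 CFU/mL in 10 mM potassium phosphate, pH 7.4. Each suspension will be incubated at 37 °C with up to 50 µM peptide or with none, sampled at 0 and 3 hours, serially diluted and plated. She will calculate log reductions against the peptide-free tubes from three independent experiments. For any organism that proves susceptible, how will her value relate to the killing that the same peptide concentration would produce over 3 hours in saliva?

The peptide-free tubes account for death caused by three hours in buffer alone. They cannot account for anything the buffer does to the peptide's potency, so the comparison depends on how well 10 mM phosphate stands in for saliva.

Histatin-5 is cationic, and its initial binding to microbial surfaces is largely electrostatic. The buffer has an ionic strength of roughly 25 mM and contains no divalent cations. Saliva is fairly dilute too, at roughly 30 to 100 mM depending on flow, so monovalent salt alone might cause only a moderate loss. However, saliva also contains around a millimolar of calcium and some magnesium, which compete for anionic surface sites. Calcium at about this level strongly inhibits histatin-5 killing of Candida. The buffer therefore favours killing, by enough to matter.

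The buffer also preserves the peptide and leaves it free. Whole saliva contains host and microbial proteases that degrade histatin-5 on a scale of minutes to hours, while mucins and other components bind some of it. Certain fragments retain activity, but a starting dose of 50 µM would not provide anything like the same exposure over three hours. Cooperation with other salivary antimicrobials is unlikely to offset these losses.

Adsorption to tubes could work in the opposite direction by lowering the dose in buffer. It matters mainly at low concentrations, however, and should remove only a small fraction at tens of micromolar.

For a susceptible organism, her value will most likely overestimate killing in saliva substantially. A reduction of several logs in buffer could become less than one log, or none, and no single correction factor will apply across species. The assay measures susceptibility under permissive conditions. To estimate salivary killing, she should repeat it in fresh, clarified, filter-sterilised saliva with and without added peptide, ideally tracking intact peptide, and bearing in mind that clarification removes some proteolytic activity.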